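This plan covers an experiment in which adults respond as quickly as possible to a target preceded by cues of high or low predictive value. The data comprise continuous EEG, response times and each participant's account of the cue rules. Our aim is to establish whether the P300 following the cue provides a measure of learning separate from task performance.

A plain cue difference may reflect how often people use their knowledge. We will therefore compute two within-participant contrasts of parieto-occipital amplitude at 300–600 ms, analysing those who report the rules separately. The first is high minus low probability, across correct trials paired on response time within 5, 10 and 15 ms. The second is the fastest minus the slowest third of high-probability trials. If the first vanishes while the second resembles the unmatched difference, we will infer cue use and assess knowledge from reports. Published findings are mixed, so we will check for the alternative, a matched effect surviving every tolerance.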